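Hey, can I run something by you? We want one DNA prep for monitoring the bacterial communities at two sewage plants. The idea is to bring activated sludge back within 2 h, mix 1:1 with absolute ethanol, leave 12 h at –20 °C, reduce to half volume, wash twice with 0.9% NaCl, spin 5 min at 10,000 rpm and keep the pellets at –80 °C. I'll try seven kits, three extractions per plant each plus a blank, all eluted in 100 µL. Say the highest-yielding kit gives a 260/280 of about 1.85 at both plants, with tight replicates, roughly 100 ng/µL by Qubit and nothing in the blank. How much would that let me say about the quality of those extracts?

Let's follow the sludge through and ask what each step leaves behind. We might first worry that ethanol denatures protein onto the flocs and carries it into the DNA. But ethanol doesn't crosslink, two washes remove nearly all of it, and the kits denature protein anyway. Heavy protein carryover would also pull the ratio below 1.85, so fixation is unlikely to be a purity problem.

Next come the volume reduction, saline, spin and freezer. Assuming we reduce the volume by removing cleared supernatant, we mostly lose soluble material and free DNA, because flocs pellet readily. Saline limits osmotic shock, and its residue is trivial beside the kits' binding salts. Freezing may crack cells, but their DNA stays in the tube after the final wash. Losses to plastic are negligible at this concentration.

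Then we reach the kit, where two things could matter. Guanidine from binding buffers, along with sludge polysaccharides and humic substances, can reach the eluate and inhibit PCR while barely moving 260/280. The blank contains no sludge, and a zero DNA reading doesn't test for inhibitors. Lysis also involves a trade-off, since hard beating shears DNA while gentle treatment misses tough cells such as Actinobacteria. High yield is encouraging here, but a kit can miss the same organisms in every replicate.

So we could say that this kit reproducibly gives about 10 µg of double-stranded DNA from both plants, with no sign of substantial protein contamination and no Qubit-detectable DNA from the reagents. That reading is sound and makes it a sensible front-runner. To also call the extracts intact, amplifiable and suitable for community monitoring, we'd add a gel, 260/230, a 16S qPCR dilution series and a comparison of community profiles across kits.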